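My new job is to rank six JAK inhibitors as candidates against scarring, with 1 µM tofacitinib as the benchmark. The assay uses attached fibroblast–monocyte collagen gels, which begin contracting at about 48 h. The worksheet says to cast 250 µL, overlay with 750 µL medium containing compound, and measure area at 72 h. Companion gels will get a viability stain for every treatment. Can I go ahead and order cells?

The obvious fear in a screen is that a compound will look good by killing cells, but the companion gels will expose that.

I'm less comfortable that every candidate enters at the same early moment in a response that takes days to develop. If the cells' requirements change along the way, a ranking made like that may reflect how well each treatment suits the schedule, and say little about how well it can stop the response.

My benchmark is a case in point. In these cultures, tofacitinib in the overlay doesn't prevent contraction, although it largely does when withheld until 24 h. I could end up with a failed reference and six rejected candidates, some of them useful. I can only suspect that the other JAK inhibitors will follow it, because no one has established why early addition fails. I also can't adopt late dosing as a universal rule, given that the TGF-β receptor inhibitor SB-505124 works at 0 h and not at 24 h.

The worksheet needs two addition times before I order anything. Each compound gets separate 0 h and 24 h triplicates for each donor, with vehicle balanced on both days. The late gels see no drug on the first day and keep their medium when dosed. For tofacitinib, that means 10 µL of 100 µM per well. I'll include 5 µM SB-505124 at 0 h to show that the assay can be inhibited, scan before the late additions to check that nothing has moved, and rank the compounds separately at each time.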